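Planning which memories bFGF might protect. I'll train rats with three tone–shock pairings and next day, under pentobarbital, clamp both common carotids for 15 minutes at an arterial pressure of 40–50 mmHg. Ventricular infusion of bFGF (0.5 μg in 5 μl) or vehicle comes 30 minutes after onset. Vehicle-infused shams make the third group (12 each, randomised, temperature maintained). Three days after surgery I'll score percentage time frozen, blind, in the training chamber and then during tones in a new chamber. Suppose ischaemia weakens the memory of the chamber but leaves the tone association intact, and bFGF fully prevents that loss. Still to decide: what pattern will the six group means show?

Let's draw two panels, chamber and tone, and ask what else each step could do to freezing. Pentobarbital arrives a day after training, when initial consolidation is largely over, and clears well before testing. Its cooling effect could protect the hippocampus, but we maintain temperature. The cannula injures a little tissue and 5 μl briefly loads the ventricle, but shams share both. Tubing can adsorb bFGF, which could reduce the dose, though we are assuming full protection. Chamber testing causes some extinction, but mainly of the chamber memory, and the new surfaces and smells should limit carryover into the tone test.

The more serious question is movement. Forebrain ischaemia can make rats hyperactive, while a sore neck or sedation could make them sit still. Could either create our pattern? Freezing requires little motor capacity, and we measure the same response in the same rats in both tests. Restlessness strong enough to erase much chamber freezing should also cut into tone freezing, unless that is at ceiling. A modest contribution is possible, but it is unlikely to rearrange the means. Activity before the first tone gives us a check, including on any lingering effect of bFGF.

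So we expect five high means and one low one. In the training chamber, shams freeze substantially, ischaemic rats given vehicle freeze clearly less, and ischaemic rats given bFGF match the shams. During tones, all three groups freeze strongly and about equally, although that level need not match the chamber level. The benefit of bFGF appears only for the chamber, because there is no tone deficit to prevent.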